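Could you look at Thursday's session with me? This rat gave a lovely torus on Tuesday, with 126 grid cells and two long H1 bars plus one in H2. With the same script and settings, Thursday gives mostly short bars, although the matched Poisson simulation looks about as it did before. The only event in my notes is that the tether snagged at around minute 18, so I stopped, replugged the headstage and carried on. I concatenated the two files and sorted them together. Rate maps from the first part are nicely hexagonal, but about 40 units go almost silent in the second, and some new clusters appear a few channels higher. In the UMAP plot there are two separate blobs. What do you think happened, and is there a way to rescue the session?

Most likely the probe shifted during the snag, so the sorter split some neurons into before and after clusters. That would explain both blobs, and Poisson spikes from pooled rate maps would hide the switch.

Color the UMAP by time and look for a step at minute 18 in the drift map. Also compare the files' channel maps, in case replugging changed the selected sites.

Analyze the first 18 minutes alone, recomputing z-scores and PCA, which may well suffice. For the whole session, re-sort with motion correction, or merge old and new clusters with matching shifted waveforms, grid phases and autocorrelograms.

If matching fails, sort each part separately or keep only units stable throughout, though roughly 85 cells may be marginal. Should the blobs persist, check for remapping between parts.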